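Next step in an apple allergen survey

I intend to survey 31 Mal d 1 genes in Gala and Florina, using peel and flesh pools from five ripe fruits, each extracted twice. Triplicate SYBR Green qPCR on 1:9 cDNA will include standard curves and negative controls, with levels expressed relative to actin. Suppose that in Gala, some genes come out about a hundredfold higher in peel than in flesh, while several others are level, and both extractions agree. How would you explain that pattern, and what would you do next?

A hundredfold difference is about 6.6 PCR cycles, so it helps to ask what else could move your readings that far. Actin may differ between peel and flesh, perhaps by roughly two- to threefold, or one to one and a half cycles. That would shift every gene's ratio by the same factor. It could make the level genes modestly tissue-biased, but it cannot create a hundredfold gap between genes measured in the same cDNA. Poorer RNA recovery from watery flesh, or inhibition by peel phenolics, should also affect the genes broadly alike.

The assay floor matters for weak transcripts. At roughly 35 cycles, you have only a few copies, and primer dimers or genomic DNA can make two tissues look level. Your standard curves, negative controls and melt peaks should show whether any gene sits there, provided you include a no-RT control.

I would read the pattern as real, gene-specific regulation, with some Mal d 1 members strongly favouring peel, as suits defence-related PR-10 genes in the exposed tissue. Next, see whether Florina shows the same split, sequence the key amplicons to confirm paralogue identity, and test independently picked fruit. Then measure the leading isoforms by targeted mass spectrometry, since transcript abundance alone does not establish allergen content.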